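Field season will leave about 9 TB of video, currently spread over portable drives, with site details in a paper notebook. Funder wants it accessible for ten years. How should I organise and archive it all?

I'd deposit it in your institution's research data archive, with a DOI and a ten-year retention commitment. Ask the library for a quote now, because 9 TB exceeds most free allowances and you may need to pay before the grant closes.

First, scan the notebook and copy everything onto managed server storage, plus a 12 to 16 TB drive kept elsewhere. Generate SHA-256 checksums, verify both copies, and keep the portable drives untouched until the deposit is complete.

Arrange folders by site, date and camera, with filenames like SiteA_2025-06-14_cam2_001.mp4. Keep the original encoding, since recompressing loses detail. Type the notebook into two CSV files, one listing sites with coordinates and habitat, the other listing each video with its site, time, camera settings, original filename and notebook page. Add a README covering methods, columns, licence and a lasting contact. Do this while you can still decipher your notes, and restrict footage of people or sensitive species locations.

If your institution can't host it, approach a subject repository about large deposits. If the funder accepts access on request, cold cloud storage costs roughly US$100 to $450 a year plus retrieval fees, with the catalogue and sample clips on Zenodo. Put that account in the department's name so it survives your leaving, and have someone verify the backup yearly and replace its drive around year five.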